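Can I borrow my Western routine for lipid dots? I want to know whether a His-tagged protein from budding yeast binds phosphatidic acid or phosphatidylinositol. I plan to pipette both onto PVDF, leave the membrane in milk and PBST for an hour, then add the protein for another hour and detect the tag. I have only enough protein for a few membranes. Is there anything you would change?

Put the dried membrane straight into fresh blocking buffer that already contains your protein, and rock it for 1.5 hours at room temperature. Use 5% skimmed milk or 3% BSA in PBS with 0.1% Tween 20 (PBST), with the protein at 1–5 µg/mL.

Blocking first is right for Westerns, but on hand-spotted PVDF it can leave lipid spots faint, erratic or absent. You could use up your protein and wrongly decide that it binds nothing. The single step gives clearer, more repeatable spots while negative controls stay blank. Its extra half hour may account for some of that, although bench experience suggests that time adds little.

Spot tenfold dilutions from 10 to 0.01 mg/mL, and dry them for 30–60 minutes before the incubation. Afterwards, wash four times for 10 minutes in PBST and detect the tag as usual. Include solvent alone, nonbinding lipids, an unrelated His-tagged protein and a known binding pair.

Overlays in either format can give false positives, so set some protein aside to confirm any new interaction by liposome sedimentation.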